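When you depolymerize microtubules for live imaging of a filamentous fungus, you might expect tens of micromolar nocodazole to clear them within minutes. In vegetative hyphae of *Podospora anserina* expressing β-tubulin-GFP and mounted on inverted agar blocks, bundles remain visible at doses up to 175 µM, whereas at 350 µM they rapidly disappear, leaving little behind. This dose comparison rests on unquantified images, and 350 µM is a working concentration for this setup, not a measured minimum. It also clears nearly all bundles in trichogynes, the female hyphae that receive male nuclei. Whether other fungi or mounts need as much isn't established, and results differ between labs, so check the dose in your own system.

Limited uptake, stable bundles or low drug affinity might explain the high dose, but the agar could instead be diluting or delaying the drug. Titrate against a tubulin reporter in the mount you will actually use, because that reveals doses that leave bundles behind, whatever the cause.

1. Start with a 30 mM stock in DMSO, which gives about 1.2% solvent at 350 µM, and match the DMSO in your controls. Check that the controls keep their bundles and behave normally. Look for precipitate too, since solubility at this dose isn't established.
2. Compare about 30, 100, 175 and 350 µM nocodazole. Image immediately and again after 15 to 30 minutes, in both surface and deeper hyphae.
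3. In the experiment itself, start by confirming depolymerization in each cell and scoring only those that have lost their bundles, because drug penetration may vary with depth. The treatment is working in a cell when diffuse fluorescence replaces the bundles seen in controls. Record how many cells you exclude.

Not every drug needs a higher dose in this mount. Latrunculin B at the standard 25 µM removes actin filaments from trichogynes almost immediately, though you should confirm this in each cell with an actin reporter.

Let your titration decide the nocodazole dose. If an ordinary dose clears the bundles, use it. If clearing depends on depth or time, thin the mount or wait longer. If only 350 µM works, use it and add a washout control to check that the cells recover, because its toxicity isn't established.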